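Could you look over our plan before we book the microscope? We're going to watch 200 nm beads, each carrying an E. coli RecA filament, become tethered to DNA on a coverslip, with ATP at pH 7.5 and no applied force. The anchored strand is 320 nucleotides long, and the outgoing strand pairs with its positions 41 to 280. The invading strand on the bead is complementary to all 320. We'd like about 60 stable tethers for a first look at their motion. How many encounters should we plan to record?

Plan on 300 to 600 encounters. Capture is poor in this assay when the anchored target is a short duplex with blunt ends. Your outgoing strand, however, leaves 40 nucleotides of the anchor exposed at each end, and both stretches are complementary to the invading strand. Targets built this way turn roughly 10–20% of encounters into stable tethers, so dividing 60 by that fraction gives your total. Keep the DNA and buffer as they are. Record for 15 minutes per chamber, wash without RecA or nucleotide, and analyze the beads that remain.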